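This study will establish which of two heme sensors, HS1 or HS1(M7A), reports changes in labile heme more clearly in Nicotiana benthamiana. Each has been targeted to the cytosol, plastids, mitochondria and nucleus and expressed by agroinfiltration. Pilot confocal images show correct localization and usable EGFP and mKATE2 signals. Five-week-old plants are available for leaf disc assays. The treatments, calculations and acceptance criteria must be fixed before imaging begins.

We will validate the sensors by driving the leaf's own heme synthesis up and down. A hemin bath without surfactant is an unreliable positive control because it can produce no response even in the cytosol, probably owing to poor uptake.

1. **Sampling.** Discs will come from leaves of matched age, because young leaves have more labile heme, especially in plastids. Each plant will supply all treatments and count as one replicate.

2. **Raising heme.** Discs will receive 0, 0.5, 1 or 2 mM 5-aminolevulinic acid (ALA) in 20 mM Tris, pH 7.4, for about 24 hours in darkness. Heme quenches EGFP, so ratios should fall with dose.

3. **Lowering heme.** Separate discs will receive 0, 125, 250 or 500 µM gabaculine, an inhibitor of ALA synthesis, for 24 hours. Ratios should rise. We will increase the dose if necessary.

4. **Calculation.** For each region, R = summed EGFP intensity / summed mKATE2 intensity. The response is treated R divided by mock R for the same sensor and compartment.

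5. **Acceptance.** A sensor passes if the two treatments move R in opposite directions and baseline R is independent of expression level. We will judge this in the cytosol, plastids and mitochondria, since nuclei barely respond.

6. **Selection.** We will choose the variant with the clearer dose responses in each compartment, without presuming that lower affinity is better.

7. **Local check.** Results across laboratories are mixed, so we will run 0.5 mM hemin and its vehicle alongside ALA. A response to ALA alone will suggest a delivery problem. Any new delivery method must shift the cytosolic ratio against its own vehicle before we interpret organelle import.

8. **Reporting.** We will report relative changes without converting them to concentrations. Total extractable heme will not be a criterion, because it can stay steady while labile heme shifts, and it includes heme from Agrobacterium.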